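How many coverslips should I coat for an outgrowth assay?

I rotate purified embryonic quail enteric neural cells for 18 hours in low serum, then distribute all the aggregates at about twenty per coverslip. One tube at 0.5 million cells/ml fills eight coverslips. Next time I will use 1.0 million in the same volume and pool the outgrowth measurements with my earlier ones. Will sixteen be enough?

Sixteen should do if you run two tubes at 0.5 million, which I recommend for pooling. At 1.0 million, expect smaller aggregates and more than twice as many, because self-limiting growth does not fix their size. Your outgrowths would then start from fewer cells each.

If you must concentrate, coverslips needed = 16 × mean(old diameter³)/mean(new diameter³), assuming equal incorporation and packing. A 15% reduction in diameter, for illustration, would require about 26. Evidence for the size of this effect is thin, so measure a trial tube before coating.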